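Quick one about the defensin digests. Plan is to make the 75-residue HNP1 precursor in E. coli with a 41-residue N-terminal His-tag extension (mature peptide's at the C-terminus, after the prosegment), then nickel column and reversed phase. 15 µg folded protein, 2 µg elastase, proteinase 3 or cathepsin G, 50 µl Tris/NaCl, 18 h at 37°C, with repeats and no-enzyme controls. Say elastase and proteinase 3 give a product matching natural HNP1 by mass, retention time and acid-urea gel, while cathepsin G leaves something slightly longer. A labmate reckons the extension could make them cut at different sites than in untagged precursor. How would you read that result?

These proteases choose sites mainly by the few residues around the bond and whether it's accessible. Elastase and proteinase 3 favour small aliphatic residues, cathepsin G prefers bulkier ones, and the disulfide-bonded defensin resists digestion.

For the tag to redirect cleavage, it would have to mask or reshape the junction, yet it sits about 45 residues upstream, beyond a flexible prosegment. Cuts within the tag would just release upstream fragments, and landing exactly on natural HNP1 argues against an artefact.

I'd read it as it stands: elastase and proteinase 3 can generate mature HNP1 in vitro, while cathepsin G cuts slightly upstream, leaving a few prosegment residues attached.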